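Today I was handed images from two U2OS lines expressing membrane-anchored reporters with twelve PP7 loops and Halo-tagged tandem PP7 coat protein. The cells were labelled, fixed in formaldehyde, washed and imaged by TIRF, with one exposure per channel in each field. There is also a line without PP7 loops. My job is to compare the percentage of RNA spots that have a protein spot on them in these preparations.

My first question is whether one frame is enough. In living cells this protein exchanges on a loop within seconds, so asking whether an mRNA ever recruits it takes a few minutes of imaging, and measuring dwell takes sub-second frames. These cells were fixed and washed, though. Nothing is arriving or leaving during acquisition, and a movie would only bleach the same molecules. Ordinary colocalisation answers the question.

I will align the channels using beads, detect spots with identical settings for all lines, and pair RNA and protein spots within a radius set by localisation and alignment error. For each cell, I will divide paired RNA spots by all RNA spots. The line without loops gives me the background, and shifting one channel sideways gives me a second estimate of chance overlap.

Then I will compare the lines across independent preparations, checking that expression, labelling and fixation were similar. I will report the result as the percentage of mRNAs with detectable protein in fixed cells.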